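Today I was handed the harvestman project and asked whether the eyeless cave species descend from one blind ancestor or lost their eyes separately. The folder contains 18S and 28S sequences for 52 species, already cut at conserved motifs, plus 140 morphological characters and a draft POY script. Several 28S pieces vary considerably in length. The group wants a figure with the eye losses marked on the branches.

My count will only be as good as the tree, and cave animals often resemble each other through convergence. If I leave every piece unaligned, POY can slide nucleotides to fit that resemblance, even with equal costs. I might infer one loss without ever seeing that the genes disagree. Similar sequence lengths could create false groups too.

Most of my effort therefore belongs in settling homology first. I'll align to secondary-structure templates within families and then across them, fold unclear parts with RNAalifold, and confirm stems through compensatory substitutions. Everything that aligns confidently across all species goes in as prealigned, with gaps retained as a fifth state and costs equal.

Each variable loop, expanding stem or slipped pairing gets its own unaligned fragment. I'll join variable stem tips to their terminal loops, since bases can pass between them. Alternative structures and insertions in different helices must stay apart. I'll score each helix's presence as one character and drop the nucleotides of novel helices without counterparts.

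Then I can search everything together, with morphology weighted one. When trying other costs, I'll change only the ambiguous regions and weight morphology by the new molecular tree length divided by the equal-cost molecular length. I'll keep the scheme with the smallest (combined length − sum of separate partition lengths) / combined length.

The figure gets Bremer values, because resampling whole fragments isn't comparable with resampling sites. Neither reflects alignment uncertainty.

Before mapping eyes, I'll run fixed sites alone, all molecules alone, morphology alone, and an unconstrained combined search. I'll also try a morphological matrix without the cave-associated traits. Strong molecular clades vanishing as implied alignments change would worry me. A shorter unconstrained tree wouldn't persuade me, since freedom lowers cost.

Evidence for this approach is thin and concerns stability rather than accuracy. My structural mistakes will be locked in, and morphology can still influence the loops, so I'll report whether the count changes between runs.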